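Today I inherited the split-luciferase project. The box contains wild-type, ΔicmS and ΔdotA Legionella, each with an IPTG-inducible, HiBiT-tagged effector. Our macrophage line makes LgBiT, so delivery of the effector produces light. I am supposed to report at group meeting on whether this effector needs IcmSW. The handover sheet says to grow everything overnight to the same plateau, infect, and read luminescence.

I need the strains to have equally good secretion machinery, and a shared plateau will not give me that. Without IcmS, the coupling protein DotL gets degraded at the onset of stationary phase. A dim well could then reflect a damaged apparatus even if my effector never uses the adaptors. Reading light changes nothing, since the loss happens inside the bacteria.

Can I use younger cells? I can, because Dot/Icm works during exponential growth and I control expression. I will first blot hourly samples to see when the mutant's DotL starts fading. Then I will add IPTG in early exponential phase, give it around 2.5 hours, and take the cells in late exponential phase, ahead of that point. That duration is only a starting choice, so I must check that tagged protein levels are detectable and comparable.

After infecting with equal numbers, I will subtract the ΔdotA signal from both readings and divide mutant by wild type. I also need tagged RalF, which should come out near one, and SdeA, which should be much lower. Low RalF with normal expression would send me back to an earlier harvest.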